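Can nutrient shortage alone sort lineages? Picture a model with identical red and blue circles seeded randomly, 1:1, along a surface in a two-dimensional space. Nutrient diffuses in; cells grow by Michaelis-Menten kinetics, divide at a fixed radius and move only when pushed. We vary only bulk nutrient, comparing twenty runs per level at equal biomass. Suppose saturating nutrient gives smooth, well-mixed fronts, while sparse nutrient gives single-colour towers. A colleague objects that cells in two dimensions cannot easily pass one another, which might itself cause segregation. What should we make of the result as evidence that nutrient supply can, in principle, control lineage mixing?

Your model contains a direct route from nutrient supply to sorting. With saturating nutrient, cells grow throughout a thick layer, so many lineages contribute to the advancing front. With sparse nutrient, consumption confines growth to a thin outer layer. Few cells then contribute locally, and chance readily eliminates one colour. Small bumps also reach more nutrient and starve the hollows beside them, growing into towers descended from a few founders.

If the conclusion were wrong despite consistent runs, the cause would have to be something they all share, and your colleague has named the natural candidate. In a plane, a lineage cut off by its neighbours cannot get around them, so segregation is easier. But to explain your result by itself, that restriction would have to sort the well-fed populations too. They have the same geometry and pushing rules, and they stay mixed. Two dimensions may amplify the response or shift the nutrient level at which it appears, but nutrient is still what switches the outcome. Thin growing layers and the advantage of protruding also exist in three dimensions.

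Another possibility is that starved populations sort simply because they run for longer. However, cells move only through growth, and equal biomass means roughly equal numbers of divisions, so extra time contributes nothing by itself. Those divisions are concentrated in fewer lineages under shortage, but that is the very mechanism being proposed.

You can therefore take the result as sound evidence that nutrient supply can, in principle, control lineage mixing, without differences in adhesion, motility or fitness between the colours. Your colleague's point limits how far you can transfer tower sizes, thresholds or the strength of segregation to real biofilms. Three-dimensional simulations would help with those quantities, but your claim does not require them.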